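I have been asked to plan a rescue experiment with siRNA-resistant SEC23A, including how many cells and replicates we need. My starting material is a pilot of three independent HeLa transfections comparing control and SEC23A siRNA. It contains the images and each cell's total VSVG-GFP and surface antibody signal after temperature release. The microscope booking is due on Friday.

The natural first move is to trim the very bright cells, average the rest and put that difference into a power calculator. That could leave me almost nothing to rescue. SEC23B probably handles ordinary loads, so I should expect only around 10% inhibition in most cells, against perhaps 30% in heavily loaded ones. Those figures have little evidence behind them, and I need my own estimates by expression level.

First I will keep all healthy, cargo-positive cells, including the brightest and any without surface signal. I will check for detector saturation. If surface staining plateaus, I will titrate the antibody and keep those cells, since the plateau may reflect export capacity.

Each cell's transport is its surface signal divided by total GFP, both background-corrected. Before comparing conditions, I will fix low, medium and high classes at each replicate's 40th and 80th control GFP percentiles and apply them to both conditions.

For every class and replicate, R is median knockdown transport over median control transport, and inhibition is 100 × (1 − R). I will report all classes, with high declared primary. Across replicates, I will test log R against zero and assess load dependence with log R(high) − log R(low).

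Next I will plot transport against expression to see whether the curves separate, move the cutoff because none is established, and confirm that expression within classes is similar between conditions.

The high class's log R and its spread between replicates then go into the power calculation, allowing for partial rescue and a small pilot. Getting 50 to 100 high expressers means imaging at least 250 to 500 cargo-positive cells per condition and replicate. If they are scarce, I will image more or raise expression. I will include SEC23A/SEC23B double depletion, which should inhibit transport even at ordinary loads. A successful rescue will still leave endogenous cargo untested.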